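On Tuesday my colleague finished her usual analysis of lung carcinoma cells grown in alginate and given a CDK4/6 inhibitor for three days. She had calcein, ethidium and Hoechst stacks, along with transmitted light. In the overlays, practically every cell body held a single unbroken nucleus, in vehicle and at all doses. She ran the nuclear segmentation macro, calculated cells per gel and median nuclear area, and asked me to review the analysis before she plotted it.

Her analysis can go ahead as it stands. Nuclear counting misleads when a drug leaves cells with undetectable or fragmented nuclei, which a dead-cell dye may not reveal. In that event she would need to segment whole cells and report those nuclear states as outcomes. Her overlays already show one intact nucleus per body under every treatment, so the nuclei represent the cells faithfully. After the routine spot check of the masks, she should plot count and nuclear area against dose, using gels as replicates.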